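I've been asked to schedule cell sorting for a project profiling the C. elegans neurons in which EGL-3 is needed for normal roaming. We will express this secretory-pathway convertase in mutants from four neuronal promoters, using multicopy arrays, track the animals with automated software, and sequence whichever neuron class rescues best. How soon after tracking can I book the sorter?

Scorer bias would be the obvious objection, but software does the scoring.

What bothers me is that we choose cells by where an exportable protein is manufactured. If it gets out, any productive source might serve cells nearby or far away. Our winner could simply be the strongest exporter of EGL-3, and I would spend the sequencing budget on neurons irrelevant to roaming.

Convertases can sometimes rescue from tissues with no detectable substrate. Limited evidence shows this for insulin-dependent dauer formation, perhaps by secretion. Other labs, with other phenotypes, get rescue only from particular neurons, and nobody knows why. I have to find out which applies to roaming.

So the booking waits for two more stages. I'll add intestinal and muscle lines, score them against non-transgenic siblings, and compare expression levels before ranking anything. Then I'll remove endogenous egl-3 from the candidate neurons and repeat the rescue at single copy. I'll book once removal from a neuron class disturbs roaming.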